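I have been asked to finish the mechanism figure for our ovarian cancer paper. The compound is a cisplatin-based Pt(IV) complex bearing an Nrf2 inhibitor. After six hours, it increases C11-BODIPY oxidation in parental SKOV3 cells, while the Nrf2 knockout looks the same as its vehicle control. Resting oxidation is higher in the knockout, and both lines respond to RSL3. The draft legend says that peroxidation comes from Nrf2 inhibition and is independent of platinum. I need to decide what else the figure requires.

Signing off on that legend could credit Nrf2 with a difference that comes from drug exposure. Both payloads are freed by reduction. Losing Nrf2 can lower SLC7A11, and restricted cystine import can slow that reduction. The same deletion could raise the baseline too, while RSL3 only shows me that the assay has room to rise.

First, I will give each genotype vehicle, prodrug, free cisplatin, free ligand, and cisplatin plus ligand at matched doses. Ligand-free Pt(IV) cannot replace cisplatin, since it also needs reducing. If cisplatin works where the prodrug fails, I will suspect uptake or activation. If the ligand lowers Nrf2 targets without raising peroxidation, I will call it a possible platinum sensitizer.

Second, I will report peroxidation baselines beside fold changes and measure absolute glutathione in each line, calculating depletion as 1 − treated/vehicle. This is only context. Protein cysteines can reduce Pt(IV), so low glutathione would not prove poor activation, and normal glutathione would not exclude it.

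Third comes the deciding experiment, which gets most of my effort. In both genotypes I will measure total cellular platinum for uptake, then intact prodrug and freed ligand by LC-MS for release. DNA-bound platinum divided by total platinum is my fallback for release. I will sample at 2, 6 and 24 hours, because activation might merely be late. Less release with similar uptake means impaired activation. If both match, the lost response supports Nrf2 dependence, given our headroom.

Fourth, I will add Nrf2-overexpressing cells to test the target without starving activation. A smaller but persistent response would suggest partial dependence.

Labs disagree about what these compounds need for reduction, so ours may be unaffected. I will check its glutathione requirement by measuring uptake and release in parental cells given buthionine sulfoximine. For now, the legend will say only that the response is absent in the knockout at six hours.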